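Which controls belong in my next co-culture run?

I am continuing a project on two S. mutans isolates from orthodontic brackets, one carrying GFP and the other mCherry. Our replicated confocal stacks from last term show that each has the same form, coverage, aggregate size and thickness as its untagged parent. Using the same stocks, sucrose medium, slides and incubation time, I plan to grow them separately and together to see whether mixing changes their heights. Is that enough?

That design is enough. With untested strains, you would first make each isolate with both reporters and examine them individually, since an mCherry construct can clump one isolate while sparing another, and biomass readings can miss it. Your stacks already show that these exact strains build their parents' architecture under these exact conditions, so there is nothing to rebuild.

Inoculate the two monocultures and the 1:1 mixture with equal total cell numbers. Then compare each strain's height in the mixture with its height alone, checking side views as well as projections.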